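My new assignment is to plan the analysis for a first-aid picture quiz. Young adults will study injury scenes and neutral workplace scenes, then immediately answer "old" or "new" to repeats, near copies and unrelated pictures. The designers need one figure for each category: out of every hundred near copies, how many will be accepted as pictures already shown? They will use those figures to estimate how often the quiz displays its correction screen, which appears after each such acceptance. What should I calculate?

The correction screen is triggered by an "old" answer to a near copy. That event is the whole quantity of interest, and I can count it directly.

Emotional pictures mixed with near copies do bring a scoring problem to mind. When young adults are tested immediately on scenes with "old," "similar" and "new" available, a score based on calling near copies "new" puts neutral scenes ahead, while one based on calling them "similar" puts emotional scenes ahead. If I had to say which category people discriminate better, I would need both scores, followed by an independent test if they conflicted.

Here, though, nobody needs a ranking of memory ability. Whether an acceptance comes from a vague memory or a readiness to say "old," the screen appears just the same. The two existing buttons record exactly what the designers need.

My steps are these:

1. I will keep the old/new format, with the instructions and timing that the finished quiz will use.

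2. For each participant, I will divide the number of injury near copies called "old" by the number presented. I will repeat this for workplace near copies.

3. I will average each proportion across participants and give a confidence interval. Multiplying by 100 supplies the requested figures. I won't subtract a baseline, because every acceptance produces a screen.

4. I will list the "old" rates for repeats and unrelated pictures alongside them as context.

5. To estimate screens per session, I will multiply each category's acceptance proportion by its number of near copies and add the two results.

I will head the table "Near copies accepted as old" and go ahead with the two-button quiz.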